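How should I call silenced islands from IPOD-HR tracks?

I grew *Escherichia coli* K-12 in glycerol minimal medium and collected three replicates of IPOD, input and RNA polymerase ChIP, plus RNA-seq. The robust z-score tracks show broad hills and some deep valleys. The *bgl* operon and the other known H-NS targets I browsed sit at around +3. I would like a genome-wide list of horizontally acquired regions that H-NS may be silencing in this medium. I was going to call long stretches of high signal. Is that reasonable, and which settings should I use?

**Best answer**

Yes, that suits your data. Calling only high signal fails when a silencer's complexes are depleted from the phenol-chloroform interphase, so that its territory scores below zero. This happens with Rok in *Bacillus subtilis* and apparently with much H-NS-bound DNA in *Vibrio cholerae*. Your known H-NS targets score positive, as expected in *E. coli*, so conventional calling is enough.

1. Smooth the polymerase-subtracted robust z-scores to make two tracks, one with a 256 bp window and one with a 512 bp window.
2. Take the 90th percentile of the 256 bp track as your threshold, or the 75th for a looser list. These are customary starting values.
3. Seed a domain wherever the median of the 512 bp track, over at least 1,024 bp, exceeds the threshold.
4. Extend each seed while its median stays above the threshold, stopping wherever the signal crosses zero.
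5. Keep domains that agree across replicates and have low polymerase occupancy or few transcripts, since protein occupancy alone does not show that a region is silent.
6. Require adequate uniquely mapped input coverage. Mark poorly mapped repeats, such as multicopy insertion sequences, as missing data.
7. Compare the domains with the rest of the genome for AT content, mobile elements and published H-NS sites, using permutations that preserve domain lengths. Do this before any filtering on AT content, or the comparison becomes circular.
8. Confirm that the calls recover *bgl* and the other targets you browsed.

Treat new regions as candidates until binding or deletion data support them. If you later profile an *hns* deletion, keep the wild-type boundaries and use increased polymerase occupancy and transcript levels as your main test. Look at each domain individually, because a few can be derepressed while the average barely changes.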